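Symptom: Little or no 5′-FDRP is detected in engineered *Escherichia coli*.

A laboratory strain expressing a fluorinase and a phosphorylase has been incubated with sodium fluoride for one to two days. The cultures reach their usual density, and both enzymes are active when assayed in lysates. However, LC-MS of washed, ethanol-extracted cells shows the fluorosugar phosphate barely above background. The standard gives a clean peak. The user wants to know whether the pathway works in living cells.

Remedy: Analyze the spent medium before changing the construct. A phosphate group prevents escape only while the membrane is sound, and fluoride can damage membranes in a culture that grows normally. In fluoride-fed *Pseudomonas putida*, most 5′-FDRP is outside the cells. That split is not established for *E. coli*, so measure it.

1. Save medium, wash and pellet before fluoride addition and at about 2, 24 and 48 hours.
2. Calibrate below one micromolar in spent medium from a nonproducer. Measure recovery with spikes, adding the pellet spike before extraction.
3. Calculate each amount as concentration × volume ÷ recovery, for the same culture volume. Judge the pathway by the sum per unit dry weight.
4. At 24 hours, stain producers and nonproducers with propidium iodide, comparing NaF, equimolar NaCl and no added salt. Higher fluorescence per unit density with NaF alone implicates fluoride.

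Product that builds up only in the producer's medium shows that the pathway works, whether it leaves by leakage or export. If every fraction is empty and recovery is good, investigate substrate supply.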